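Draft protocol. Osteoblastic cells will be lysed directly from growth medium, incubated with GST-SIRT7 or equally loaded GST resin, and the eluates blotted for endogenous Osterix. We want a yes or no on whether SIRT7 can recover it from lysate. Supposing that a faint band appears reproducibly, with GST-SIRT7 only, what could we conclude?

Comments. Faint bands raise fears of sticky beads, but the blank GST lane would answer those.

An enzyme used as bait can also miss targets that the cell has already converted into weakly binding product. Sirtuins probably do this to Osterix, creating false negatives. That may well happen here, but it can only reduce capture, and you are supposing a positive with no claim about strength. You could conclude that SIRT7 recovers Osterix, directly or through a partner. Proceed as drafted, but if no band appears, repeat with cells given 10 mM nicotinamide for 24 hours, beside untreated ones, before reporting a no.

1. Lyse the untreated cells on ice for 30 minutes and clarify.
2. Incubate 500 µg of lysate with 30 µg of each immobilized protein overnight at 4°C.
3. Wash five times, blot, and report a SIRT7-specific band as a yes.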